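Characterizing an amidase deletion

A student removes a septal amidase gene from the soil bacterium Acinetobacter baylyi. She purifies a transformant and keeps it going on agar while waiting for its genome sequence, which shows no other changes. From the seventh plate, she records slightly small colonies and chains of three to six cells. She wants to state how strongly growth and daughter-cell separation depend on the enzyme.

These measurements may understate the dependence. Within roughly five passages, an amidase mutant can recover much of its growth and separation while sequencing reveals no suppressor. Support for this is qualitative and confined to one species, so each new mutant needs its own comparison.

1. Remake the deletion unless early stocks exist. Immediately freeze several independent transformants, including tiny or sticky ones.
2. Record growth, texture, and morphology at once, using plates because broth may not support severe mutants.
3. Passage mutants and parent at least seven times to match the working strain, counting construction steps and freezing intermediates.
4. Examine early and late stocks together after minimal regrowth. Use gentle light microscopy to record all chain lengths and clumps, watching for loss of the longest chains. Score each trait separately.
5. Sequence both stages and complement the deletion, remembering that neither establishes the original severity.

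If the defect shrinks, report both stages with passage numbers and base the conclusion on the earliest. Traits that stay constant can be studied in passaged cultures.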